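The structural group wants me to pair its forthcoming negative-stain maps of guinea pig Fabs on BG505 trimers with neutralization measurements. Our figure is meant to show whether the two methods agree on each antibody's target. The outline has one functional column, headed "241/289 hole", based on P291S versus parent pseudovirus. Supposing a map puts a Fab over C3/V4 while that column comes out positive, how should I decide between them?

The telling detail is that C3/V4 borders the hole. A guinea pig lineage that binds there is known to fail against P291S while neutralizing S241N about as well as the parent. Both measurements could therefore be right, with our column heading creating the conflict.

I need a profile for each antibody. I will titrate it against the parent, each of S241N, P291S and T465N, and mutants at 339, 363, 392, 357–360 and 396, using duplicate wells and a VRC01 control.

For a C3/V4 footprint, the most useful corroboration would be dependence on glycans 339 and 392 with S241N tolerated. Sensitivity at 357–360 or 396 is less specific, since C3/465 antibodies share it, and T465N cannot decide the matter by itself. For a hole footprint, I would look for S241N loss with most C3/V4 changes tolerated. There the map also guards against a fusion-peptide antibody, which S241N can block.

I will replace the single column with one per mutant, and keep any C3/V4 assignment that the combined profile supports.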